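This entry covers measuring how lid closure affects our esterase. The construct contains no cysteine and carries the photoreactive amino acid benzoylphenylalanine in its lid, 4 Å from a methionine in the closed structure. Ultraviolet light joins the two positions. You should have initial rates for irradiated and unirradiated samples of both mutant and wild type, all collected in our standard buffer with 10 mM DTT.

1. Use the unirradiated mutant as the unlocked baseline. Such controls become suspect when two cysteines about 4 Å apart can spontaneously form a disulfide that outlasts routine DTT. This protein has no cysteines, so that cannot occur.
2. Keep the standard buffer, because extra reductant has no bond to open.
3. Divide the irradiated mutant's rate by the baseline at equal enzyme concentration. Report the crosslinked fraction too, since incomplete reaction dilutes the effect.
4. Compare the two wild-type rates, because ultraviolet exposure itself can damage enzymes.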